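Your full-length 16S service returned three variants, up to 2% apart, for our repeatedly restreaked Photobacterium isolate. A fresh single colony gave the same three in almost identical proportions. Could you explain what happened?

Most likely, your isolate is pure and the variants are different copies of its own 16S gene. Photobacterium genomes carry many rRNA operons, often ten or more, and these can differ by this much. Full-length sequencing resolves those differences.

Getting the same proportions from a fresh colony strongly supports this, because copy numbers are fixed in the genome, whereas a mixture would usually shift or disappear on restreaking.

There is no need to purify further. Check that all three match Photobacterium, then report them as intragenomic variants, using the most abundant as the representative. If you need proof or a confident species identification, long-read genome sequencing will show each operon and allow an average nucleotide identity comparison with type strains.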